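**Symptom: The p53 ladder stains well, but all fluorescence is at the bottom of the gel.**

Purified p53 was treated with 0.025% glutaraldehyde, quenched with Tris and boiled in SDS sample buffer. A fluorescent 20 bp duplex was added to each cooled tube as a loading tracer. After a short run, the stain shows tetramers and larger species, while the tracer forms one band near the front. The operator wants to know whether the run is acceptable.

**Explanation:** A duplex can accompany p53 oligomers through a cold SDS gel when it is already bound during mild glutaraldehyde fixation. In such samples, the upper bands should be scanned for dye. Here the DNA arrived after the fixative was quenched and the protein denatured, so there was no bound complex to preserve. Free tracer belongs near the front.

**Action:** Accept the run. Compare the tracer bands to check loading, and size the stained oligomers against the markers as usual. Their lack of fluorescence says nothing about DNA binding.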